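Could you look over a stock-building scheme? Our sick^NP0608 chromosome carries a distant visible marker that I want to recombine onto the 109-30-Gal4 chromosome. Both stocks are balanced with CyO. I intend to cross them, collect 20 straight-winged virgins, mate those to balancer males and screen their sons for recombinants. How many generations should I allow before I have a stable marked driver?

Your scheme passes through a female carrying 109-30-Gal4 opposite sick^NP0608. The driver is an insertion in *sickie* and fails to complement that lethal allele. Those virgins belong to a class expected at about zero instead of one third, so the work would stall at the first cross.

I would proceed as follows.

1. Obtain the marker on a chromosome with wild-type *sick*. Another *sick* allele would need its own complementation test.
2. Pilot that stock against the driver. With both over CyO, about a third of adults should have straight wings. If none appear among n adults, the approximate 95% upper bound is 3/n.
3. Once the class appears, use its observed fraction f to plan 40/(Af) vials for 20 virgins, where A is adults per vial.
4. Cross those virgins to balancer males, establish lines from single marked sons, and confirm Gal4 with a reporter.

Allow about four generations. Escapers from your original cross haven't been ruled out, but I wouldn't wait for them. Label the finished stock as a *sick* mutant.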